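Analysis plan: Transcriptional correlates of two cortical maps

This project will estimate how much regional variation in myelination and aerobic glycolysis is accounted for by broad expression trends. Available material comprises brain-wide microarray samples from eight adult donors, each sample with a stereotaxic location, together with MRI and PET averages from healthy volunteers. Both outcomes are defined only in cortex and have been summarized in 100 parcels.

We will estimate gradients from all structures, jointly normalized, because excluding noncortical tissue removes contrasts that can sharpen axes within cortex. Partial least squares will relate expression to standardized (|x|, y, z), with cross-validation setting the component count. The cortical mask will be applied only when scores are projected onto the surface. Each outcome will be regressed on the parcel-averaged scores, with spin tests and a coordinates-only baseline.

Because the expected advantage has limited support and may reflect sample count, we will bootstrap R² differences against cortex-only fitting, also at matched sample sizes.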